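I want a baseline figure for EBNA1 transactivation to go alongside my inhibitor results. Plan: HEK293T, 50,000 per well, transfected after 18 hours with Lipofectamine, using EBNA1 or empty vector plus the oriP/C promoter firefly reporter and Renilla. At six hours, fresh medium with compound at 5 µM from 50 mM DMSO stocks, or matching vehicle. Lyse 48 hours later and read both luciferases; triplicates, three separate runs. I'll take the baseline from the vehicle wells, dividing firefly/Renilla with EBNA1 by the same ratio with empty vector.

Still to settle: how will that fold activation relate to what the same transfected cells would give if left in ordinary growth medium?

Let's start with what the vehicle wells receive that ordinary medium lacks. Going from 50 mM to 5 µM is a 10,000-fold dilution, so we have 0.01% DMSO, about 1.4 mM. DMSO can alter chromatin, transcription and growth, and over 48 hours it could conceivably shift the oriP/C promoter differently from the Renilla promoter. But such effects generally need several tenths of a percent or more, and we are tens of times below that. To change our fold activation, it would also have to act differently with and without EBNA1, since a shared proportional effect divides out. Any trace carried into the lysate is too dilute to trouble either luciferase.

Next we have the medium change at six hours. It removes Lipofectamine complexes, supplies fresh serum and can dislodge loosely attached 293T cells. Compared with wells left entirely untouched, that could move the raw counts noticeably. However, much of the DNA uptake has already happened, both plasmid groups get the same handling, and Renilla largely corrects for delivery and cell number. If our ordinary-medium cells also get fresh medium at six hours, this difference disappears altogether.

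So we should expect essentially the same fold activation in vehicle as in ordinary growth medium, with any difference lost in normal transfection scatter. We can use the vehicle figure as the baseline as planned, describing it as EBNA1 over empty vector, normalised to Renilla, in 0.01% DMSO.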